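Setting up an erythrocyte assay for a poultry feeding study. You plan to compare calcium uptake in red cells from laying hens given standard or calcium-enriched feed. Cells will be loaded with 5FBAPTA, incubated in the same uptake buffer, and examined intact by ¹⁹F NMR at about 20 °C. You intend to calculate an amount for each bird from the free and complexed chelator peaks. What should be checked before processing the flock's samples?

The possible fault is an incomplete set of peaks. In human red cells, calcium entry produces a wide third signal near 7.3 ppm, detectable at 37 °C but not at 20 °C. In warm lysates it is about half the size of the usual complex peak, so a two-peak analysis misses about a third of the calcium-dependent signal. Should binding of the complex to hemoglobin be responsible, hen cells could well show it too. A tidy room-temperature spectrum cannot exclude it.

To diagnose the problem, prepare a washed lysate of hen cells with only part of the chelator occupied by calcium. Measure it at 20 and 37 °C with an intensity reference, reaching a similarly high signal-to-noise ratio each time. Look for a wide signal that adds to the bound fraction on warming, and see whether a small dose of calcium increases it.

If it does, or the outcome is ambiguous, use this procedure.

1. End uptake by removing any gel and washing in calcium-free saline. This lessens overlap from extracellular complex near 5.5 ppm.
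2. Freeze and thaw a known volume of cells. With human cells, lysis improves signal-to-noise about twofold.
3. Collect fully relaxed spectra at 37 °C. Keep baseline anchor points clear of the wide signal.
4. Integrate free chelator (F, 0 ppm), ordinary complex (B, about 5.9 ppm) and the wide signal (P, about 7.3 ppm).
5. Find total chelator by spiking with a measured amount of its potassium salt. Multiply that total by (B + P)/(F + B + P) and normalize to cell volume.

This provides consistent bookkeeping, without guaranteeing a better match to the cells' actual calcium. Avoid borrowing the human lysate proportion as a multiplier for intact hen cells.

Unless the diagnostic run shows two peaks to be adequate, process both diet groups and their controls as washed lysates at 37 °C and count all three.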